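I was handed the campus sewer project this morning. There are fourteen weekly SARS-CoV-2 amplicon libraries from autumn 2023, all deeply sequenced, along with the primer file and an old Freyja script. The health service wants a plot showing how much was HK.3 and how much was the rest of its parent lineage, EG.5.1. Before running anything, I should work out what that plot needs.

These reads come from many people shedding slightly different genomes. Some EG.5.1 genomes may share mutations with HK.3, so the script's single barcode per lineage could credit the wrong group. Good depth and tight bootstraps wouldn't warn me, because the error would be in my references.

I need to fit individual haplotypes first. I'll get the full, lineage-labeled mutation-annotated tree covering that autumn and give it to WEPP with the reads, primers and reference genome. Once it has selected and fitted haplotypes, I'll total them by lineage, pooling the groups if indistinguishable haplotypes straddle them.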